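A virologist might reasonably assume that a normal PCR signal from a commonly disrupted papillomavirus gene means that the virus has not integrated into host DNA. But the short target reports only breaks that interrupt it, and integration at other positions passes unnoticed.

A fly biologist might similarly trust an antibody catalogued against a shared domain of Mmp1 to show every splice form. One stays invisible, probably because it lacks a nearby stretch that the antibody needs. Each test has a local requirement that some real targets fail to meet.

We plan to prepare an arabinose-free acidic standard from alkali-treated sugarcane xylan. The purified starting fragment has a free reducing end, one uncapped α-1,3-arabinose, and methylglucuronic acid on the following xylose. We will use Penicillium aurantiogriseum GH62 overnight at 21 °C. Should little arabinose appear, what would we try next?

An enzyme has local requirements too, and silence may mean only that they are unmet. Like the distant break or the invisible splice form, this arabinose could be present yet unreported, and we might throw away good starting material.

Methylglucuronic acid or arabinose on a neighbouring xylose can make arabinose resistant to GH62 despite abundant enzyme and long incubation. Try GH51, which can cleave it. This pattern has not held uniformly across laboratories, so compare the enzymes on small separate aliquots, with an isolated-arabinose substrate to prove GH62 active. If only GH51 works, scale up with it and verify the product by tandem mass spectrometry.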